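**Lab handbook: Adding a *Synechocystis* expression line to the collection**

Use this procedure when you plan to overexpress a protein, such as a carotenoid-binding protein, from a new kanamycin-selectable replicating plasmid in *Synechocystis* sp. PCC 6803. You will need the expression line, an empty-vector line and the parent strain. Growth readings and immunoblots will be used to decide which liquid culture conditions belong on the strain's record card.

Test the kanamycin concentration before copying it from the vector's card. In another cyanobacterium, *Fremyella diplosiphon*, an apcA-driven bolA plasmid causes lysis at doses far below what the empty-vector wild type tolerates, sometimes only after a few subcultures. Whether this extends to *Synechocystis* or other vectors is unsettled, so treat it as a possibility to check. The doses used for that plasmid don't supply a recipe for yours.

1. **Make six media, at the usual dose and at 1/2, 1/4, 1/8, 1/16 and 1/32 of it.** The range is wide because tolerance in *Fremyella* can drop more than tenfold.

2. **Start all three strains at equal density in each medium.** The vector line shows what resistant cells ordinarily withstand, while the parent shows where selection stops working.

3. **Passage every growing culture several times at its own dose.** Never shorten this step, since early growth can conceal a concentration that the line won't survive in the long run.

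4. **Record density and spin down an aliquot at each passage.** Blue phycobiliprotein in the cleared medium helps distinguish lysis from slow growth.

5. **Blot for the protein at the candidate dose, beside the vector control.** A culture is useful only if it still overexpresses after passaging.

6. **Describe any difference without assigning a cause.** Lysis of the expression line where the vector line thrives identifies an unsuitable dose. It cannot separate protein toxicity from reduced antibiotic resistance.

7. **Enter the working dose on the card.** Retain the standard one if health and overexpression persist, because there is then nothing to correct. If the line lyses there, enter a lower dose that maintains both and still suppresses the parent. Where none qualifies, either rebuild the plasmid or specify a tolerated dose with routine checks of plasmid retention.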